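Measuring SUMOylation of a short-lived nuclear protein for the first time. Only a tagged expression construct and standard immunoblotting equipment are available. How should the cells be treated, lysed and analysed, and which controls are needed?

Immunoprecipitate the tagged protein from a denatured lysate and blot for endogenous SUMO2/3. Usually only a few percent is modified, so start with one 10 cm dish of HEK293T cells per condition. At 24 to 48 hours after transfection, treat with 10 µM MG132 or DMSO for four hours. Keep both, because proteasome inhibition preserves the protein but also alters SUMOylation.

Lyse in 200 µL of buffered 1% SDS with protease inhibitors and 20 mM fresh N-ethylmaleimide, which blocks SUMO proteases. Heat at 95°C for ten minutes, shear through a needle, dilute tenfold in 1% Triton buffer with N-ethylmaleimide, and clear. Save 5% as input, bind the rest to 20 µL of anti-tag beads for two hours to overnight, wash, and elute in sample buffer. For a His tag, use nickel beads in 6 M guanidine instead.

Run a gradient gel and probe for SUMO2/3 and the tag, ideally with antibodies from a different species than the IP antibody. Expect steps of 15 to 20 kDa or a smear, and normalize to recovered protein.

Include empty vector and a sample given the SUMO E1 inhibitor TAK-981 (1 µM) alongside MG132, which should erase the signal. Consensus-site lysine-to-arginine mutants can then locate the sites. If nothing appears, probe for SUMO1, or cotransfect SUMO2 and Ubc9.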